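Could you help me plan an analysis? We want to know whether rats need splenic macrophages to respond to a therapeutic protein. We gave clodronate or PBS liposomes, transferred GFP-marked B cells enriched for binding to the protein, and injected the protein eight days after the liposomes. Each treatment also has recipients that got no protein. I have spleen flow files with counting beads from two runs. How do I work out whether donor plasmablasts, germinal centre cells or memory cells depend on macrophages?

The number of cells in a donor subset equals the size of the splenic B cell pool multiplied by that subset's frequency within it. Clodronate can shrink the whole pool severely, and an eight-day wait does not ensure recovery. If the pool falls to a quarter and donor cells follow, every subset looks fourfold down even with intact priming.

1. Use the beads to calculate lymphocytes and B cells per spleen, and plot both by treatment. Make sure your B cell gate retains plasmablasts, which can dim their lineage markers.

2. For each rat, calculate 100 × donor subset events ÷ total B cell events. If the pool has shrunk, this is your main comparison, with the overall loss reported separately. Divide by host B cells if donors make up a substantial share.

3. Check the denominator in the rats that got no protein, since your cells arrived after depletion. Matching donor frequencies across treatments support normalizing. Matching donor counts despite host loss mean that normalizing would flatter the clodronate group, so use counts. If neither matches, divide each responding count by the mean unimmunized donor count for that treatment.

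4. Express each subset as a percentage of all donor cells. Uniform loss leaves this mixture alone, whereas a selective defect shifts it.

5. Compare the log-transformed normalized values with run as a blocking factor. Show one point per rat beside the pool sizes and donor composition.

A subset that drops both after normalization and within the donor population is a good candidate for macrophage dependence. One that simply follows the pool gives no such evidence. Anti-drug antibody can corroborate plasmablast loss, although it also reflects pool size.

The support for this comes from limited mouse work, and laboratories disagree, so let steps 1 and 3 tell you whether it applies to your rats. If cellularity holds steady, ordinary counts will do.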